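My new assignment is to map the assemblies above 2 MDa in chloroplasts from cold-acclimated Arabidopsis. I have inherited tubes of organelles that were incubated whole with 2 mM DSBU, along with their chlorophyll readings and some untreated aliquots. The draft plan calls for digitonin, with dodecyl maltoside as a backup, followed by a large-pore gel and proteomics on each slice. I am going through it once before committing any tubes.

Both detergents would let me down. Digitonin barely extracts chloroplasts once they are cross-linked, and the backup mostly recovers complexes too small to interest me. Since covalent bonds now provide the stability, I can use SDS.

I will give the samples 20 minutes in 1% SDS at room temperature, pellet the debris and load 20 µg chlorophyll equivalents. My cathode buffer gets 0.1% SDS, and Coomassie stays out entirely. Evidence for this is modest, so the untreated aliquots will go through identically to show whether high-mass signal needs the cross-linker.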